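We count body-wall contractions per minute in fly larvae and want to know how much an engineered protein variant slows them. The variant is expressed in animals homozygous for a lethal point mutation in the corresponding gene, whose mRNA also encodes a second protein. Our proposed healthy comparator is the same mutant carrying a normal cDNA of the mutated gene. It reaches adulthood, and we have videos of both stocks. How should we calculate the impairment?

Start with what sets each count. Let W be the healthy contraction rate and V the variant stock's rate. Its shortfall from health is W − V.

The comparator makes its second protein entirely from mutant messages. If the mutation disturbs their stability or translation, that protein may fall to a level sufficient for life but insufficient for normal movement. Call the resulting slowdown D. The comparator's rate is B = W − D, so the measured shortfall is B − V = (W − V) − D. More videos cannot remove this bias.

To bring D toward zero, rebuild the comparator with both coding sequences intact and naturally arranged. Put the variant in the same two-gene construct, so that partner loss is not blamed on it.

Next, blot replicate samples of young wild-type, mutant and rescued larvae for the partner. Normalize to loading, then to wild type. Once rescued values are near 1 and B agrees with background-matched wild type, report impairment as 100 × (B − V)/B percent. Evidence for partner depletion is sparse, and D may be zero for your allele.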